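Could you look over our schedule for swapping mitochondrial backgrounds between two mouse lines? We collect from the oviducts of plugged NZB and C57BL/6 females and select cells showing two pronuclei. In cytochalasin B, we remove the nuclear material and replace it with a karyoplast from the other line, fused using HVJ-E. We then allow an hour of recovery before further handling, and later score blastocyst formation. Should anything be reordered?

Keep your current order, including the recovery hour. Confirm fusion, wash out the cytochalasin and culture alongside unmanipulated zygotes.

Waiting becomes risky when unfertilized metaphase II eggs receive a spindle, because handling can restart meiosis before sperm is supplied. Performing ICSI immediately before the exchange can help there, although reports are inconsistent and you would need your own comparison of the two orders.

Your cells already have two pronuclei. Sperm has activated them and meiosis is over, so the rest cannot cause that problem.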